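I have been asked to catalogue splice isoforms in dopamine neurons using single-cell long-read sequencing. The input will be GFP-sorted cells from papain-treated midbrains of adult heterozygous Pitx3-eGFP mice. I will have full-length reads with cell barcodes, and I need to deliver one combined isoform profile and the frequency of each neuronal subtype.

Most people would start by merging all the barcodes. That could leave my catalogue drawing on about a quarter non-dopaminergic cells: those with little dopamine transporter (Dat) can be the majority after sorting, and around half of them lack dopamine machinery. I'll first identify clusters using Slc6a3, Nxph4, Gad2 and Th, then merge reads only from those expressing Th.

Barcode tallies won't give me frequencies either, as the tissue estimate for Dat-low cells is only about one in ten. Isolation probably loses Dat-high neurons, though tissue undercounting may contribute. I'll count subtypes in age-matched sections.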